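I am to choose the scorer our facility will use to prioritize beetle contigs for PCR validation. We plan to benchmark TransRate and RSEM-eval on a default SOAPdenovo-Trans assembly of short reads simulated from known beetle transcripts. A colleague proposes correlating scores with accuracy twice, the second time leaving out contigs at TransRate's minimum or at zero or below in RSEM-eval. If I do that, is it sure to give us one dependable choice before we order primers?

No. It will show whether the choice depends on the excluded contigs, but it may leave me with two different winners. Those cutoffs are also only the first ones to try.

It still needs doing. In assemblies like ours, even accurate contigs land among the bottom scores, for reasons that aren't established. Including the bottom group puts TransRate ahead, and taking it out favors RSEM-eval. With only the overall correlation, I could commit our primer budget to a tool that is worse at ordering the higher-scoring candidates. With only the filtered one, I would be trusting a test whose rows were picked by the scores themselves.

I'll begin by assigning contigs to true transcripts through reciprocal best BLAST hits, noting how I handle those left over. With M correctly matched bases, precision is M over contig length and recall is M over transcript length. Accuracy is twice their product divided by their sum.

Then I'll draw a scatterplot of accuracy against each score. If my colleague's cutoffs miss the visible bottom bands, I'll move them before comparing the tools. The final rule and the number of contigs it catches go in the record.

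Next come the Spearman correlations, first for every contig and then for the shared set left after excluding anything either tool flags. Each difference gets a paired bootstrap interval, with a contig's accuracy and both scores resampled together. Once the table exists, this takes minutes.

If the same tool leads by a similar margin both times, I'll adopt it and note that the result is robust to filtering. If the leader or margin changes, I'll give the facility both results and say that they hinge on the bottom-scored contigs. In that case, I'll keep both scores on the candidate sheet and inspect the sequence and reads of any wanted low scorer before ruling it out.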